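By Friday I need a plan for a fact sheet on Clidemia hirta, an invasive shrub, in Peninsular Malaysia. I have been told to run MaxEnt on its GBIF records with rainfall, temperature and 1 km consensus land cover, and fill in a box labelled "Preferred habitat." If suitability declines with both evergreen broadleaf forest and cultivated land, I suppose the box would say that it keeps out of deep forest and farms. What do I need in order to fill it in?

I need more than those two curves. Models of invasive shrubs and herbs in this region mostly give lower suitability at higher consensus scores, even for classes as different as forest and farmland. That finding was made by eye, without statistics, yet I should still act on it. A score is partly a measure of how far the source maps agree, so I cannot take a low one to mean that the cover is scarce.

I'll check the marginal curves first, starting with classes over 5% permutation importance, to see whether contrasting classes all go down. Then comes the part I must not skip: mask open water, keep each pixel's top class score, and put that map next to predicted suitability. I am looking for suitable ground where even the top score is low, with no fixed cutoff.

I expect to see a good deal of it. If the suitable sites concentrate there, I'll relabel the box "Model result" and write that suitability is high where land cover is uncertain or mixed.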